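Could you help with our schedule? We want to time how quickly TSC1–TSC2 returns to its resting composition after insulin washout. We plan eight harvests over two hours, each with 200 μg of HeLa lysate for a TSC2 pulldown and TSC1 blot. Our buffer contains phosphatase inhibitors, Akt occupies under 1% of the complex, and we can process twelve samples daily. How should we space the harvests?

Before choosing times, notice that each sample combines a few molecules that respond with a great many that don't. Any blend can misrepresent the groups within it. Yeast genomics has an example: a catalogue of unstable transcripts gives an average DNA-packaging pattern that its verified members don't share, possibly because stable ones have slipped in. Plotting the groups apart exposes the difference.

Your groups are Akt-bound and free complexes. Halving TSC1 in the first moves the combined signal by at most about 0.5%. Any spacing will give you a flat line, which you might read as instant recovery or no response.

To follow remodeling, pull down Akt and measure TSC1/TSC2 in what comes with it. Use a pan-Akt antibody, and budget milligrams per harvest, even if that means fewer harvests. First compare starved cells with cells given 1 μM insulin for 15 minutes, expecting the ratio to roughly halve. Track TSC2/Akt too, to distinguish composition from binding. Then pilot a few widely spaced washout times, and cluster the final harvests where TSC1/TSC2 climbs back.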